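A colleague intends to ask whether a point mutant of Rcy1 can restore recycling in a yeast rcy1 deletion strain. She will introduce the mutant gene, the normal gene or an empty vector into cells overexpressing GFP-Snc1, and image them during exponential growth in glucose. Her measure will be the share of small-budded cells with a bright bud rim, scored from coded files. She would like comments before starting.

A bright bud rim arises because Snc1 arrives on secretory vesicles, is taken back in by endocytosis, and returns through the Golgi for another round of delivery. When recycling fails, the fusion collects inside the cell and the rim fades. Her score therefore follows the process she wants to test.

I considered whether she ought to tag Snc2. That would be my advice for weakly expressed fusions in acetate-starved cells, where GFP-Snc1 becomes a haze even though GFP-Snc2 still shows distinct compartments. Her cultures, though, will be dividing in glucose and overexpressing the reporter. This is the established assay, in which Snc1 lights up the bud membrane clearly.

Her controls also cover what she needs. The normal gene shows full rescue, the empty vector shows the defect, and coding the files protects the scoring from expectation. She should image all three with the same exposure and judge the mutant by where it falls between the controls. I recommend running the plan as written, with GFP-Snc1.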